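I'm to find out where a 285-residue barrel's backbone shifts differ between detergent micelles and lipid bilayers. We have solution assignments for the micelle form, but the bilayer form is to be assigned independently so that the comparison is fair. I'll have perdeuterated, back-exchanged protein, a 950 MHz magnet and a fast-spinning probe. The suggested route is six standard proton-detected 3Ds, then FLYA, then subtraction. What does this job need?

I can only subtract where both forms are assigned, so bilayer coverage sets the reach of the project. From six spectra I should expect FLYA to be confident about roughly a quarter of the chain, however sharp the peaks. With about 70 residues, I could miss whole regions that change.

I'll therefore schedule (H)N(CO)(CA)NH and (H)N(CA)(CO)NH as well, aiming for about half. The 4D CO/CA pair would also serve. Going beyond one pair would add only 5–10% of the sequence.

The evidence for those figures is just one protein, so I'll run FLYA once the six are finished and look at my own gaps. Several candidate neighbors would mean going ahead with the pair. Faint links would make longer averaging the first thing to try. Many absences in (H)CANH would send me to motion, back-exchange and sample quality.

Then I'll verify the assignments by eye, put both lists on the same reference and subtract, marking unassigned positions as unmeasured. Today I'll reserve time for eight spectra.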